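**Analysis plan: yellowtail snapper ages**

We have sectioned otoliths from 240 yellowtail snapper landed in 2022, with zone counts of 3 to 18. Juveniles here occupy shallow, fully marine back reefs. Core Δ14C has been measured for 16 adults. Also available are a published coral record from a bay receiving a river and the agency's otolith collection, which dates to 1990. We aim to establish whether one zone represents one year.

Each core preserves the Δ14C of its nursery, whereas a coral preserves conditions at one spot, possibly chosen for unusual water. Even a smooth record from a river-fed bay can exceed local fish values. Because Δ14C is falling, agreement with such a record would mean our counts are too low, by about two years per 5‰. We will therefore measure the offset first.

We will mill edges about 0.2 mm deep beside the sulcus of 28 archived adult otoliths, covering several sites and three decades. Their Δ14C will be regressed on formation midpoint, with 95% prediction intervals, and compared with the coral in slope and level over shared years. The otolith line will be our reference.

Core dates will equal capture year − zone count + spawning time as a year fraction + half the sampled period in years. We will sum squared residuals with ages unchanged and shifted by ±1, ±2 and ±3 years. A minimum at zero supports the counts, while one at added years indicates underageing. Near ties will be reported as leaving a one-year bias unresolved.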